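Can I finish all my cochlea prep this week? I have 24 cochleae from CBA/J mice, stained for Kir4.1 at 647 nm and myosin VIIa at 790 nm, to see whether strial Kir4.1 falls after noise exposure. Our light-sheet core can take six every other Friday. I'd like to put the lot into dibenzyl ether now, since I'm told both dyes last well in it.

Best answer: Clear just six at a time, starting about three days before each Friday, and image within a week. Your dyes may last, but beyond a week or two in dibenzyl ether the stria itself starts glowing at 647 and, more consistently, 790 nm. That glow can outshine Kir4.1 and conceal a real loss.

Keep the others dark at 4 °C in PBS with azide, a sensible though untested hold. Alternatively, clear everything in ethyl cinnamate, which keeps for several weeks, after confirming that Kir4.1 shows through the remaining pigment. Either way, skip the rocker, which can tear the organ of Corti.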